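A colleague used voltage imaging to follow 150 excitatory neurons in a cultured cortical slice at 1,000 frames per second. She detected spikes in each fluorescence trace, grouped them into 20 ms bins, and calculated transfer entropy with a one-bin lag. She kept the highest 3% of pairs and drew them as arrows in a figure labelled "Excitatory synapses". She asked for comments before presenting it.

Review: The arrows show predictability, which includes a source predicting that its target stays quiet. Such anticorrelated pairs can fill much of the upper tail even when every cell is excitatory, and most have no synapse. This holds whether spikes come from a camera or an electrode. I would rebuild the figure as follows.

First, return to the original frames. If spike timing is precise and delays vary, scan lags in 1 ms bins and use each pair's cross-correlation peak lag. Otherwise, a real synapse might be rejected for looking negative at the wrong lag. This scan has not been validated together with the corrections below, so check it in simulations that include your detection errors.

Second, mark each bin 1 or 0 for firing, and count the four source and lagged target combinations. Give each score the sign of n11·n00 − n10·n01. Plot the original scores against lagged correlation, state what share of the current arrows is negative, and keep positive pairs only. This is the essential revision. Where negatives crowd the tail, it can multiply the connections found at a given precision several times over. Where they are scarce, little will change.

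Third, make the smaller corrections. Raise retained scores to the power giving the least skew. For each pair, multiply the sender's average outgoing score by the receiver's average incoming score, omitting that pair, and regress the scores on this background. Take the residuals, and let v be the sender's outgoing residual standard deviation times the receiver's incoming one. Divide each residual by sqrt(max(v, median v)).

Finally, choose the bin width and cutoff using simulations resembling the slice, checking each step's yield at fixed precision. The expected benefit rests on simple model networks and may differ in tissue. Relabel the arrows as candidates, and do not present the discarded pairs as inhibition.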